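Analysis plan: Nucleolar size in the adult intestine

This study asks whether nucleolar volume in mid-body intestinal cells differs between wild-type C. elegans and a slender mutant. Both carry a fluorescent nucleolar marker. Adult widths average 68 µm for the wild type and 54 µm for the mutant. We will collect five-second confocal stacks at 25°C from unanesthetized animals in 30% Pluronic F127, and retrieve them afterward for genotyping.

Volumes will be measured only in adults flattened to 40–50% of their original diameter. Without that friction against the glass, typical adults move about 120 µm during a stack, or about 24 µm with 40 µm spacers. Both distances greatly exceed the size of a nucleolus.

For the wild type, we will add 30 µm polystyrene beads to chilled gel and seat the coverslip on a single layer, expecting 1–2 µm of movement. Compression, defined as 1 − (bead diameter / uncompressed worm diameter), will be 0.56. For the mutant, we will try 24 µm beads to match it.

Scaling bead size this way is an extrapolation, and laboratories differ in their success with the mount itself. Before collecting data, we will record five-second displacements in several worms of each genotype. Slides showing tens of microns will be remade after checking the gap. Remaining internal shifts will be registered before segmentation, and volumes will be averaged per animal for the genotype comparison.

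Brief compression is well tolerated, so we will release animals within ten minutes and verify their thrashing against unmounted controls.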